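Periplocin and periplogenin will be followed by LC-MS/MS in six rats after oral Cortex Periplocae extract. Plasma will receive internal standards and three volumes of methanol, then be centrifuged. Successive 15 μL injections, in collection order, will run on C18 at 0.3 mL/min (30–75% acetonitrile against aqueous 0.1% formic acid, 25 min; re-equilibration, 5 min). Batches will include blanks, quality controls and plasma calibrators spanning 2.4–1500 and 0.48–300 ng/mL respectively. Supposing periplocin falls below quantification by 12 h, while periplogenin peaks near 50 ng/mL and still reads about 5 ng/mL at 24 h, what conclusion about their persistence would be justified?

My first thought is that a low tail measured in collection order could be carryover. But even directly after the 50 ng/mL peak, a false 5 ng/mL would need 10% carryover, and the late samples follow much weaker ones. Even the top calibrator would need to carry over nearly 2%. I'd expect roughly tenths of a percent or less, and the blanks would reveal more. The 24 h reading is also ten times the quantification limit.

This kind of assay is normally established with pure compounds in blank plasma, and assumes that nothing else in a dosed animal gives the same signal. An extract supplies related glycosides, including periplocymarin, which can shed sugars in the source and mimic periplogenin. They would have to co-elute, however, and a 25-minute gradient should separate them, as retention times can confirm. These relatives matter more biologically, since their hydrolysis in the gut can keep supplying periplogenin.

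Could the fivefold difference in quantification limits create the contrast? Periplogenin at 5 ng/mL would still exceed periplocin's 2.4 ng/mL limit. In molar terms, I get about 13 nM at 24 h, against less than 3.5 nM periplocin by 12 h, so the contrast survives a common threshold.

I'd conclude that periplogenin persists longer in plasma after this extract, remaining at about a tenth of its peak at 24 h, while periplocin is below 2.4 ng/mL by 12 h. I wouldn't infer intrinsically slower elimination, because continued formation or absorption could sustain that tail.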